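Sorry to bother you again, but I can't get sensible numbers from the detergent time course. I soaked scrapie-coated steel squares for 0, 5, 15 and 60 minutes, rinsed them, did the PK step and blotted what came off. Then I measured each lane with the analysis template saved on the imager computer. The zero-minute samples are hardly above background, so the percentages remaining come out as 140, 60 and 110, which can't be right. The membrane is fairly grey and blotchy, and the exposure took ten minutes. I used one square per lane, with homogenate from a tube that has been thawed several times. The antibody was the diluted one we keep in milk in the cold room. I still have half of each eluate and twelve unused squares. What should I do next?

Your signal is too close to background, so those percentages are just ratios of noise. I'd suspect the old antibody first, then too little material. Save the squares until the blot works.

1. Blot threefold dilutions of PK-digested homogenate from a fresh aliquot, alongside your old tube. Use fresh antibody, block and ECL, with four 10-minute washes.
2. If even fresh homogenate is faint, check the transfer and secondary.
3. Once that works, run the saved eluates and subtract local background. Check that the template boxes cover about 17 to 37 kDa, since PrP dried on steel can survive PK without shifting down to the usual core position.
4. If time zero stays weak, pool three untreated squares by eluting them successively in the same 30 µl of hot sample buffer.

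If pooling works, use the remaining nine for 0, 5 and 60 minutes as a pilot.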